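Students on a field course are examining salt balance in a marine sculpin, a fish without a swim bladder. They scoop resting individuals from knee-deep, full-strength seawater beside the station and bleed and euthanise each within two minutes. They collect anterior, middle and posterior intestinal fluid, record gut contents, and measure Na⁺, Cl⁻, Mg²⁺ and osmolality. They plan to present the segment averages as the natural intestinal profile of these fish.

**1. How does a concentration profile along the intestine arise?**

Marine bony fish drink seawater and absorb NaCl and water, leaving Mg²⁺ concentrated in the gut. Capture can also create a profile. Towing a fish up from a few hundred metres probably pushes extra seawater into the anterior intestine, raising its Na⁺, Cl⁻ and osmolality while diluting Mg²⁺. Resting values must then come from animals allowed to recover at habitat temperature.

**2. Do these sculpins need that recovery period?**

They do not. They were scooped from knee-deep water, so there was no tow to force seawater in. Immediate sampling is appropriate, and weeks in a tank would replace the field conditions that the students want to describe.

**3. How should the class analyse and present the data?**

They should calculate segment means and confidence intervals as planned, and test differences with a repeated-measures analysis. Comparing gut with plasma osmolality remains a useful routine check. They can present the result as the natural profile, listing gut contents alongside it because meals affect the fluid.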